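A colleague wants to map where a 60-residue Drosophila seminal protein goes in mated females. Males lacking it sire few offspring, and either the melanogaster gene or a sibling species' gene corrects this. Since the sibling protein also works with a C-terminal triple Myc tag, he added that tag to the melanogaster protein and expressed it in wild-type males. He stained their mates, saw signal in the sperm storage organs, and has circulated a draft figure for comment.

Cross the fusion into the null background and count offspring before using this figure. Run wild-type males, null males and males carrying the untagged rescue construct alongside it.

Nothing so far shows that this fusion works. The males' own protein would conceal a loss of activity, and an inactive fusion could still be transferred and stored. The sibling protein cannot vouch for it either. Two proteins can do the same job while differing enough at their ends that one accepts a tag and the other is completely disabled. No level of sequence identity is known to be safe.

Maintain the tagged sibling stock, and start a single Myc version and a version tagged after the signal peptide now. If several lines transfer intact fusion without restoring fertility, abandon that design. Should every melanogaster fusion fail, stain for the functional sibling protein and identify it as a surrogate in the legend.

Finally, dissect and fractionate tracts from females mated to wild-type males, and blot with an antibody against the native protein. Include compartment markers and a control for ruptured cells.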